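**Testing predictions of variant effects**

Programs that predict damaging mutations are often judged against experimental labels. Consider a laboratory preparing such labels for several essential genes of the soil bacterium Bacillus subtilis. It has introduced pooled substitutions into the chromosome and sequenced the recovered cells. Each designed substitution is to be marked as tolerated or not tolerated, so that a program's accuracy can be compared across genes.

Labels should be assigned only after variant loss has levelled off in every library. Immediately after recovery, some defective variants are still detectable. Because their rate of disappearance varies by gene, early labels contain unequal numbers of false survivors, and a program is penalized for correctly predicting that they are damaging.

After checking coverage with synonymous edits, expand each library and sample generation zero. Maintain triplicate cultures at an OD600 no higher than 0.5, transferring approximately 1,000 edited cells per variant. Elapsed generations equal the sum of log2(final OD/starting OD) over passages. Sequence at 5, 10 and 15 generations to comparable depth per variant, and plot the proportion of edits below about ten reads. Select one generation at which all curves are nearly level, and label the substitutions still present as tolerated.

The 15-generation guide rests on narrow evidence from another species, so a rising curve calls for further passages. Prolonged growth also removes viable slow variants. Steadily declining variants should therefore be flagged separately, and unexpected catalytic-site survivors should be reconstructed individually.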